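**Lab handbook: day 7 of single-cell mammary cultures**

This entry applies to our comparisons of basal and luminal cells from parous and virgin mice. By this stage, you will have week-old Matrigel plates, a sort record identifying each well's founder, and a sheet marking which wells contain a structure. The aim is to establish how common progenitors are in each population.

1. Harvest all wells individually, even apparent blanks, because inspection can overlook half the productive luminal clones and distort the comparison.
2. Apply 5 mg/ml dispase (60–90 minutes, 37°C), then 0.25% trypsin/EDTA (3–4 minutes), and pipette to separate the cells.
3. Replate on feeders in colony medium, keeping small harvests whole. Use 5% oxygen and 10 µM Y-27632 so that basal colonies are detected.
4. After 6–7 days, record colony-positive wells over assayed wells to measure frequency.
5. Report colonies over fraction plated separately, because equally common progenitors can differ greatly in output.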